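At a glance, full metal content and restored activity suggest that adding copper and zinc to stripped SOD1 has simply rebuilt the enzyme. Yet its cysteines can be oxidized along the way, which may explain why it then resists aggregation. Generally, a step trusted to make one change can make others that the usual test cannot distinguish.

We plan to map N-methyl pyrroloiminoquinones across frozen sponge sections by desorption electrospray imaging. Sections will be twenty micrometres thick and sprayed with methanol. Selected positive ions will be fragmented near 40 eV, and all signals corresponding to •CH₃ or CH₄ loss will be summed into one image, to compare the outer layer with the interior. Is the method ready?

This plan also relies on a reactive treatment having just one outcome, when susceptible molecules may have several routes to the same readout.

- Metal addition corresponds to collisional activation, the step under trust.
- Filling the metal sites corresponds to removing an existing methyl, the intended event.
- Cysteine oxidation corresponds to reaction of the alkaloid core, the overlooked event.
- Restored activity corresponds to the expected mass loss, which can appear either way.

A region rich in unmethylated alkaloids could therefore be reported as a store of methylated ones.

In conventional electrospray at 40 eV, pyrroloiminoquinones without any methyl can lose both •CH₃ and CH₄, apparently by rearrangement. These losses cannot establish N-methylation. The imaging source is untested, so spot methyl-free makaluvamine I and N-methyl makaluvamine A on a slide and put both through the method.

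Build separate images for precursors whose formulas and class-specific fragments both carry an additional 14.0157 Da, or whose spectra match N-methyl references. For the protonated makaluvamine core, compare 202.0975 with 188.0818. Label the maps putative, and omit features supported by the losses alone.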